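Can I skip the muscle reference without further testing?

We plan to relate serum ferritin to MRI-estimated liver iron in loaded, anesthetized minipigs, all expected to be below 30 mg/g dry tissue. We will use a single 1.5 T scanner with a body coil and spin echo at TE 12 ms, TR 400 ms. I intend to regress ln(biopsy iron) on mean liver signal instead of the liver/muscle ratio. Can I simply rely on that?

Yes, that is the right default. In minipigs at your TE, with TR from 300 to 1000 ms and iron up to 34 mg/g, liver signal alone fits biopsy better than the ratio. Expect a modest gain at 400 ms, a few hundredths in R². At 1200 ms the ratio has a slight edge.

The advantage is established for a setup like yours, though not for every scanner, and dropping muscle leaves nothing to cancel changes in scaling. That makes one check worthwhile.

Take biopsy-matched scans from several sessions, and measure 10 × 10 mm regions of clean liver and paraspinal muscle on the same slice. Fit ln(iron) to each candidate with one pig's scans all excluded, predict that pig, and rotate through the herd. Judge by prediction error, since rank correlation over a wide iron range conceals the difference. Go back to the ratio if it predicts equally well or better, or if liver and muscle brighten and dim together across sessions.

With smaller errors and steady scaling, fix the gain, add a drift phantom, and relate ferritin to your liver-only estimates.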